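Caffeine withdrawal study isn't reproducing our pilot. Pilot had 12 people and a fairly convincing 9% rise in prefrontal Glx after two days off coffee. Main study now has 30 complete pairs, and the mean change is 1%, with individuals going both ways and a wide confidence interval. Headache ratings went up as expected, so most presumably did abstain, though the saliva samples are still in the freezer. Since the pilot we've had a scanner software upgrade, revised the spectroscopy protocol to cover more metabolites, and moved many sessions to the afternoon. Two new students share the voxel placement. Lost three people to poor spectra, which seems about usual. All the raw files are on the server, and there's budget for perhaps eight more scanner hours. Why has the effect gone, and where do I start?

My best bet is that the pilot overestimated the effect, as small, encouraging pilots often do. First check whether the main study's confidence interval excludes 9%. If it doesn't, the result is inconclusive.

The strongest technical suspect is the revised protocol. If covering more metabolites meant moving from short-echo PRESS to an edited sequence such as HERMES, your Glx is now a different and often noisier measurement, which rescaling can't make equivalent. Compare sequence and echo time in the headers, then reprocess both studies with the same software, blind to condition. For HERMES, start with Glx from the GABA difference spectrum, since the sum tends to be more variable and can depend on linewidth. That doesn't hold everywhere, so check both for scatter and correlation with linewidth before unblinding. For MEGA-PRESS, also fit the edit-off spectra. A larger SD of paired percentage differences in the main study would point to added noise.

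Next, check voxel overlap within pairs, and flag pairs split across operators, times of day or the upgrade. See whether those account for the scatter, treating this as exploratory. Assay the saliva now too, since headaches don't prove abstinence, and afternoon baseline scans may have caught people long after their last coffee.

Save the eight hours until then. If the sequence changed, scan about four people twice with both protocols, which will expose a gross difference in repeatability but won't retest the effect. If the new protocol is worse, restore the old one for future work. If quality and compliance hold up, report the main result as your best estimate.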